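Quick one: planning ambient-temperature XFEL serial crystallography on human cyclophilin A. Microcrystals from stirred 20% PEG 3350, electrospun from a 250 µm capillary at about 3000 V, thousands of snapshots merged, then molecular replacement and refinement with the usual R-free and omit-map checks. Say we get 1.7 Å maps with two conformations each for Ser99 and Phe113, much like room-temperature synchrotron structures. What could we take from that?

Let's start with what electrospinning was developed for: protein microcrystals in viscous, conducting mother liquor. It relies on a stable stream and crystals that stay solvated during a brief flight. Our cyclophilin A slurry in PEG is that kind of material.

Could 3000 V shift the side chains? Most of the voltage drops across the gap outside the conducting liquid. Appreciably biasing conformations takes internal fields approaching a megavolt per centimetre, far above what we expect inside these crystals. Pressure would need to reach hundreds or thousands of atmospheres, whereas slow flow through a 250 µm bore needs around an atmosphere or less.

We might also wonder about evaporation cooling or drying the crystals. A serious effect should change the unit cell or suppress the minor conformers, and retaining the synchrotron pattern argues against it.

So, with omit-map support, we can conclude that Ser99 and Phe113 each populate two conformations in these crystals, and that delivery has preserved the room-temperature picture. Because femtosecond pulses largely outrun radiation damage, the alternatives are also very unlikely to be products of synchrotron damage. We get approximate occupancies, although the maps alone don't establish exchange rates or coupled motion.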